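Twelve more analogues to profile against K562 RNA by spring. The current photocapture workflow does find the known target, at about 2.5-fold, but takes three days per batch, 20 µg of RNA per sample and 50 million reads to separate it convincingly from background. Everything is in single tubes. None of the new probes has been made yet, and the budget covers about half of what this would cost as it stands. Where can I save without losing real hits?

Save most by making fewer probes and fixing the background, since 2.5-fold enrichment is what forces such deep sequencing.

1. Titrate the existing probe downwards, reading the target and two background RNAs by qPCR. Test denaturing washes and 5 µg input too.
2. Compete that probe with the twelve untagged analogues. Convert only the best four or so, plus one or two structurally distinct ones, because competition cannot reveal new targets.
3. If your probe carries preinstalled desthiobiotin, which can raise background, test an alkyne version before making the rest. Clicking the tag on after crosslinking loses material but can improve enrichment.
4. Move to magnetic beads in plates, sharing input and scaffold-only controls within each batch.
5. Deplete rRNA unless it interests you, and barcode early to pool libraries.
6. Subsample your existing data, then recheck after optimisation whether 10 to 20 million reads suffice.

Keep three replicates and the free-ligand competition, since those protect your weaker hits.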